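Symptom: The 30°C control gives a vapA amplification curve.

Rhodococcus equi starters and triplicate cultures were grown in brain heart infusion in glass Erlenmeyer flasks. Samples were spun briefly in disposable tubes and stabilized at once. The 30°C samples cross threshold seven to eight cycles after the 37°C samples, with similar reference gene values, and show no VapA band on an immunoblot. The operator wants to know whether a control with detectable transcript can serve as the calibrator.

Explanation: This is the expected behavior of a repressed culture, which contains a little vapA mRNA and no detectable protein.

A falsely high baseline is a concern when cells grow in plastic, because some lots switch vapA on at 30°C and can narrow the gap to a couple of cycles. Here, every growth stage took place in glass. A brief spin in plastic is acceptable, so there is no reason to test tube lots or regrow the cultures.

Action: Complete the ordinary analysis.

1. Inspect the no-template and no-reverse-transcriptase controls. They should be negative or amplify much later than the 30°C samples. If you use a dye-based assay, confirm a single product of the expected melting temperature.
2. Check that the 30°C Cq values lie within the range covered by your standard curve.
3. Confirm from the harvest records that both sets were at the same growth phase and that the broth pH had not fallen.
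4. Verify that the reference genes, such as gyrB and gapdh, are stable for equal RNA input.
5. Average the technical replicates for each culture. For each gene, use the mean Cq of the three 30°C cultures as the calibrator.
6. Calculate Q = A^(calibrator Cq − sample Cq), where A is that assay's measured amplification factor per cycle.
7. Divide the Q for vapA by the square root of the product of the two reference Qs.
8. Report the fold change with its variation among independent cultures, and compare it with acceptance limits drawn from your own replicates.

Interpretation: With near doubling in each cycle, seven to eight cycles corresponds to roughly 130-fold to 260-fold, which is the right order for this temperature contrast. If the routine checks pass, keep the calibrator and use its measured values. Do not set them to zero or discard them merely because the gene is described as off.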